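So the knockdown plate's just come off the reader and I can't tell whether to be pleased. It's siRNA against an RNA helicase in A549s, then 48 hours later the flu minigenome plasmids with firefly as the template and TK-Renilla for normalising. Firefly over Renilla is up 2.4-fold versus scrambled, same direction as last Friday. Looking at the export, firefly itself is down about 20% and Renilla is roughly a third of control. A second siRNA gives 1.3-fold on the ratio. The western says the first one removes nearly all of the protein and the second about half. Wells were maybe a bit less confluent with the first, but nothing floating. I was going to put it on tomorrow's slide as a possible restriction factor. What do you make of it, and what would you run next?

I wouldn't call it a restriction factor yet, because the rise comes entirely from Renilla falling. Likeliest, the knockdown reduces cell number, transfection or host expression, though the first siRNA could also be acting off-target. The second's weaker effect fits either.

1. Tonight, plot both raw signals for both siRNAs, including Friday's data.
2. Repeat with a viability readout and a GFP plasmid, plus TK-Renilla alone and no-PB1 controls. Fewer cells or fewer green cells would explain the drop, while lower Renilla per transfected cell suggests an expression effect.
3. Try another strong siRNA or an siRNA-resistant rescue to test specificity.
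4. If firefly holds up per transfected cell, measure viral-template RNAs by strand-specific RT-qPCR and blot for NP and polymerase.

Tomorrow, show both channels and say "knockdown lowers the control reporter; effect on polymerase unresolved."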